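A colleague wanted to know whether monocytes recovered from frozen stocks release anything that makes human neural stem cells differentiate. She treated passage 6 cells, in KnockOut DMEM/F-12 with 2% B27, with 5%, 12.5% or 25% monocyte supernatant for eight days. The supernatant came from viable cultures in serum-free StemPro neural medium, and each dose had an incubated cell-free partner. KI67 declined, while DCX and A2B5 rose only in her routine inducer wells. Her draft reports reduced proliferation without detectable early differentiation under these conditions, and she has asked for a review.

Her reading is sound, and she can proceed with the ordinary analysis.

Falling KI67 alongside flat lineage markers deserves suspicion when the recipient cells sit in Neurobasal/B27, which can hide differentiation while leaving the proliferation response visible. Extended passaging can likewise remove the glial response. The remedy in either case is to repeat the assay below passage 10 in KnockOut DMEM/F-12 with B27. Those are the conditions she already used, and her inducer wells show that both markers could rise. There is no reason to send her back to the bench for this claim.

She should finish as follows.

1. Calculate the percentage of cells positive for each marker in every well, applying the same scoring rules to treated and control wells.

2. Compare each dose with its own cell-free partner, so that the effect of adding StemPro medium is not credited to the monocytes.

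3. For each marker, fit: percent positive ~ conditioning × dose + (1 | experiment). Here, conditioning means supernatant versus cell-free medium. Add a donor effect if several donors contributed. With one base and one passage, neither needs a term.

4. Plot the independent experiments and give the estimated differences with confidence intervals. The intervals for DCX and A2B5 tell readers how large an increase remains compatible with her data.

5. Show the inducer wells in the same figure, and state the cell line, passage, recipient medium and conditioning medium.

The conclusion can stay as drafted, including the words "under these conditions". A broader claim that monocyte factors never affect differentiation would need evidence across responsive media and other lines, and lower KI67 alone would not establish quiescence. She makes neither claim. Her supernatants reduced proliferation without detectably raising two early markers in an assay able to register a rise.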